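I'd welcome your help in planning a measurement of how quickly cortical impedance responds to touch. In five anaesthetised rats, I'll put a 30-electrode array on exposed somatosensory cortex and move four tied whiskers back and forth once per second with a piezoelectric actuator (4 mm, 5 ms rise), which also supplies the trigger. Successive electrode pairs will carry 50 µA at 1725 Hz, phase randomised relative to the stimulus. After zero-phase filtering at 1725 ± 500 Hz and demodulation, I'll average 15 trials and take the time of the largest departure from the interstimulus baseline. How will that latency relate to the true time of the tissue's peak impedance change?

Let's put the timescales side by side. We expect the cortical response to peak roughly 10 to 20 ms after deflection and to last several milliseconds or more. Our carrier cycles every 0.58 ms, and the 500 Hz envelope bandwidth smooths over about a millisecond. Zero-phase filtering adds no delay, so only a very sharp, asymmetric peak would move, and then by a fraction of a millisecond.

Could the actuator supply a larger, false peak? It is locked to the trigger, so we should ask whether it survives averaging. A 5 ms ramp has most of its energy below a few hundred hertz, as does the evoked potential, while we accept only 1225 to 2225 Hz. Any small additive remainder meets the carrier at random phase and averages down about fourfold. Vibration could survive by modulating electrode contact, but whiskers transmit very little force to a fixed head. To win, it would have to exceed the neural change, which is unlikely with a separately mounted actuator. It would also begin during the ramp, before input reaches cortex at roughly 5 to 8 ms.

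Next we compare signal with noise. As rough estimates, 50 µA across a few hundred ohms gives 10 mV or so, and a change of 0.01 to 0.1% gives 1 to 10 µV. A few microvolts of noise falls below about 1 µV after 15 trials. Channels over the active barrels should therefore show a clear peak, although the maximum on distant channels may just be noise.

So, on responsive channels, we should recover the true time of peak impedance change to within about a millisecond or two, with no appreciable systematic delay. We'd time the forward and return deflections separately, taking each peak within the following few tens of milliseconds. The latency is measured from the trigger, so it includes whisker movement and conduction to cortex.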